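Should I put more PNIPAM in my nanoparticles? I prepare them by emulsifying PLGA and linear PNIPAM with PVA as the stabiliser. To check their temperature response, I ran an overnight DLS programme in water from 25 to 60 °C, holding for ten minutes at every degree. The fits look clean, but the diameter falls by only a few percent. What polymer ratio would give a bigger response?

Try faster heating before reformulating. With uncrosslinked PNIPAM, the speed through the transition sets the hot size. An overnight staircase can hide nearly all of a response that would roughly halve the diameter, and waiting in water won't recover it.

Measure at 25 °C, heat straight to 60 °C at 10 °C/min or more, allow about 30 seconds, and measure again. Report 100 × (1 − hot diameter/cold diameter) with the achieved rate, distribution weighting, medium and time since heating. Use a separate stepped run just to locate the transition.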